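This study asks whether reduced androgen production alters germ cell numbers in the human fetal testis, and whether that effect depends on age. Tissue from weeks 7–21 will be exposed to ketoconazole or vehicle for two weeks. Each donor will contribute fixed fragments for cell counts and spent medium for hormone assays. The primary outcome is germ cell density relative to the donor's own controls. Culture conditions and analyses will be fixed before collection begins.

**Exposure.** Germ cell counts address the question only if treated tissue becomes androgen deficient. The base medium will therefore contain neither hCG nor LH. Routine hCG supplementation can mask suppression, possibly by compensating for incomplete enzyme inhibition, and unchanged counts could then be mistaken for androgen independence. Unstimulated secretion is expected to suffice in both trimesters.

**Allocation.** Each donor will supply vehicle, 1 µM ketoconazole, 1 µM flutamide and 1 IU/mL hCG arms, matched at 0.1% DMSO. The hCG arm will establish responsiveness only.

**Samples.** Fragments of 1 mm³ will occupy 40 µL hanging drops of MEMα containing 10% fetal bovine serum, 2 mM glutamine, 2 mM pyruvate, and insulin-transferrin-selenium, non-essential amino acids and penicillin/streptomycin at 1× each. Complete 48-hour changes will be pooled by fragment over 14 days, so brief effects will not be resolved.

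**First analysis.** Testosterone and androstenedione will be quantified by LC-MS/MS. Percentage suppression will equal 100 × (1 − treated/donor's mean vehicle value), with paired testing within each age group. Counts will be interpreted only where suppression is confirmed. Weak suppression will trigger a dose pilot assessing cord structure, cleaved PARP and BrdU, because cord damage is possible at 10 µM.

**Outcomes.** Germ cell density will be compared within donors. Secreted INSL3, AMH and inhibin B will indicate somatic function, which normal staining cannot guarantee. Agreement with flutamide, a receptor blocker, will support an androgen-specific explanation. Null findings in older tissue will be treated cautiously, since it typically loses under half its testosterone, against about two thirds in the youngest tissue.

**Limitations.** These conditions depart from physiology, and evidence on hCG interference is sparse and inconsistent across laboratories. Anyone adopting this plan should pilot vehicle and ketoconazole with and without hCG. An amendment adding it will require that suppression persists.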